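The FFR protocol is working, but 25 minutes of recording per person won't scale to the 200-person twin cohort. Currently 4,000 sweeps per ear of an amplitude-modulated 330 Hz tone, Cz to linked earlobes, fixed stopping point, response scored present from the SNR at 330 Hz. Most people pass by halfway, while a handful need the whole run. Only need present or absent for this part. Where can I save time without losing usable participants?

Replace the fixed stopping point with early stopping for clear passes, keeping 4,000 sweeps as the ceiling so the slow responders still get their full run. Test each ear at 1,000, 2,000, 3,000 and 4,000 sweeps, and only call a response absent at the end. I'd expect an average of roughly 13 to 16 minutes.

Repeated testing inflates false positives, so convert your SNR to an F-test and make the early looks stricter. Requiring p below 0.005 at the first three and 0.035 at the last keeps the overall rate within 5 percent. Replay your existing recordings through that rule to check the saving and whether anyone changes category, using off-response frequencies to check false positives. If borderline people drop out, move the final look to 5,000 sweeps.

In that replay, also try counting a pass at either sideband (330 Hz plus or minus the modulation rate), since an occasional healthy listener has a detectable FFR only there and would otherwise be scored absent. Skip any sideband on a mains or envelope harmonic, and divide each p threshold by the number of frequencies tested. It may not save time overall.

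For further savings, shorten any silent gaps, since detection only needs the steady part of the tone. If you need just one verdict per person, test the second ear only when the first fails, allowing for that extra test. Recording both ears simultaneously can nearly halve the time, but needs different carriers and fresh validation.

Keep the individual sweeps and their order. Early stopping biases amplitudes upwards, so the first 1,000, which everyone gets, will give you a fair comparison if you later want heritability of amplitude.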